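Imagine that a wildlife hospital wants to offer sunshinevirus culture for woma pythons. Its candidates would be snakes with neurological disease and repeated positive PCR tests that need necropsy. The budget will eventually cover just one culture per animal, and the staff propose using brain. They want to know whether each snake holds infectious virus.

A lesion records injury. A positive culture requires something different, namely infectious virus in the specimen that can grow in the chosen cells. It follows that ranking organs by damage need not rank them by culture yield.

The rankings do diverge in carpet pythons months after inoculation. Brain is most consistently damaged but fails in routine culture, while high-load oral-cloacal swabs succeed, as liver and kidney often do. For womas, the ranking must be measured.

To hold animal and timing constant, culture hindbrain, pooled liver and kidney, and a same-day swab from each of a few cases. To establish that the brain was damaged, examine it histologically. Because cells can fail or deteriorate independently of the specimen, include positive and uninfected controls, and require both fused cells and quantitative PCR confirmation.

Uniformly negative cultures supply no ranking and do not exclude infection. If brain succeeds at least as often as the alternatives, retain it. If damaged brain fails where another specimen succeeds, spend the single culture on that specimen.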